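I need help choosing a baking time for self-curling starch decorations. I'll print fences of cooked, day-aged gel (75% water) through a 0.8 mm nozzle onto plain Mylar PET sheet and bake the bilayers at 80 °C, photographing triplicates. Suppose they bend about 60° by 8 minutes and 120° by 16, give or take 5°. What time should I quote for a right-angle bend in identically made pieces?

If my quoted time failed despite tidy triplicates, what would I have missed? The PET might shrink identically in every piece and add its own curl. But Mylar is heat-set well above 80 °C, so I'd expect roughly a tenth of a percent of movement, while a gel containing 75% water shrinks far more as it dries. Any small PET contribution is also already in my measured angles and would recur in identical pieces.

The other thing two time points can't show is the curve between them. Drying slows and the gel stiffens, so bending needn't be linear. Still, 60° at 8 minutes and 120° at 16 both give 7.5° per minute from a flat start, which suggests a fairly steady rate. Even a 10° departure at the midpoint would move my answer by only a little over a minute.

I'd quote about 12 minutes at 80 °C for a right angle, give or take roughly a minute, since the 5° scatter corresponds to about 40 seconds. That applies to the same gel age, print geometry, sheet and oven loading, with the angle judged at the same stage as in my photographs.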